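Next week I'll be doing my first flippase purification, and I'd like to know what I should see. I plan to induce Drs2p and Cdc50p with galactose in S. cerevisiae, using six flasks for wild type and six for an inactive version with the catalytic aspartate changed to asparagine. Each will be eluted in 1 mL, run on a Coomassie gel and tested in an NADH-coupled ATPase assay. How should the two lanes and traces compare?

Expect the mutant lane to be much fainter for both Drs2p and Cdc50p. Your substitution is D560N, which gives very low expression in this system and therefore very little purified complex. Nobody could tell from its shallow NADH trace alone whether the enzyme was inactive or simply scarce.

The reason for the poor expression is unknown. Loss of activity is not enough to explain it, because another inactive mutant, E342Q, purifies as well as wild type. I would give your second set of flasks to that mutant.

1. Introduce E342Q, which lies in the DGET motif needed for dephosphorylation, and verify the construct by sequencing. Carry it on the same plasmid as Cdc50p.

2. Grow and induce six flasks alongside wild type. There is no need for extra culture.

3. Purify both by the same procedure and run equal eluate volumes on the gel. You should see comparable amounts of both subunits. Blot for Cdc50p if its diffuse band is hard to judge.

4. Put equal amounts of complex into the coupled assay. Measure each preparation with phosphatidylserine alone and with phosphatidylserine plus the activating lipid PI4P.

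5. For each preparation, subtract the rate without PI4P from the rate with it.

Wild type should consume NADH faster when PI4P is present, whereas the two E342Q traces should have indistinguishable slopes. They will not be perfectly flat. Some PI4P-independent hydrolysis remains, probably from a contaminating ATPase, so the absence of stimulation is what tells you that the mutant is inactive.

That gives you two similar gel lanes and a PI4P response in only one sample, which is the comparison you need. Make E342Q before you inoculate the large cultures, even if the purification has to move back a week.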